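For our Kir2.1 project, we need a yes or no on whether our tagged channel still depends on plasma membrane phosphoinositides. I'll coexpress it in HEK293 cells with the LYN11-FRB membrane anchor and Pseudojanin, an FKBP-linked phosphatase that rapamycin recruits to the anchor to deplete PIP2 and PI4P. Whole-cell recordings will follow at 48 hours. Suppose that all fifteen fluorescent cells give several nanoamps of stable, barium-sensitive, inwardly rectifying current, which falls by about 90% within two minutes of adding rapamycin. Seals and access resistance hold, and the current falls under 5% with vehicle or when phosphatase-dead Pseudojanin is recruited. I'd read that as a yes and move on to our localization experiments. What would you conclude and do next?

I have a 90% loss of current within two minutes of recruiting the phosphatase, and I want to know whether anything besides lipid depletion could produce it. The method needs a current I can identify, a stable baseline and an effect that follows the enzyme's activity.

Could I be recording something other than the tagged channel? From what I know of HEK293 cells, their native inward currents are far too small to supply several nanoamps with this rectification and barium sensitivity. For the same reason, native subunits are unlikely to be lending their lipid dependence to my construct.

Whole-cell dialysis can cause rundown, but the baseline is stable and vehicle produces a fall of under 5%. A deteriorating recording doesn't fit either, since seals and access resistance hold. Rapamycin might block the pore or act through mTOR, or a bulky protein arriving at the membrane might interfere with the tag. The phosphatase-dead control has the same drug and the same recruitment, yet the current stays, so those explanations fail. Catalytic activity is what matters.

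Pseudojanin removes both PIP2 and PI4P, so I can't apportion the effect between them. I know Kir2.1 is gated by PIP2, which makes that the likely cause, but my question concerns plasma membrane phosphoinositides together. Likewise, the tag could have shifted lipid affinity in a way that strong depletion would hide, but I am claiming dependence, and a shifted affinity would still be dependence.

Might the channels be leaving the surface instead of closing? Removing nine tenths of them in two minutes would be remarkably fast, and PIP2 depletion generally hinders endocytosis. Closure is much more plausible. Nor does sampling trouble me, because all fifteen cells respond and the effect dwarfs both controls.

None of the alternatives survives, and the size and speed of the response are what I'd expect of a working Kir2.1 channel. I'm very sure the answer is yes, the tagged channel still depends on plasma membrane phosphoinositides. I'll move on to the localization experiments as planned.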